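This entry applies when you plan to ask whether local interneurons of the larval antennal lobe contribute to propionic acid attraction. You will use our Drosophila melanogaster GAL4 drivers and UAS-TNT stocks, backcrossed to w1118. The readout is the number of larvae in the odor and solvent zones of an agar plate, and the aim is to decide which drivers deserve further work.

1. Prepare the driver with active TNT, the driver with inactive TNT, and each TNT line without a driver, all on w1118. Never omit driverless active TNT. That strain may impair attraction on its own, which the usual comparison of active with inactive TNT would miss.

2. With new stocks, first test all three controls alongside w1118. Controls can show reduced attraction at 1% propionic acid despite backcrossing, even though w1118 responds maximally. Besides the active strain, residual background and batch variation are possible causes.

3. Keep the dose if the controls match w1118. If any is weak, try higher doses and select the lowest that clearly attracts all three, because a weak baseline can be mistaken for silencing. Moving to 5% is workable, although it is not shown to be optimal.

4. Fix the dose and run the four genotypes together, so that they share test conditions. Use about 20 plates per genotype, with 50 foraging third instars on each. Allow five minutes at 90–100 hours after egg laying, or ten minutes for early third instars.

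5. Count the odor zone (O) and solvent zone (S), and calculate (O − S)/(O + S). Each plate gives one score, because the plate is the replicate.

6. Apply ANOVA with post-hoc tests. Compare silenced larvae with driverless active TNT and with driver plus inactive TNT, since the first accounts for the silencer strain and the second for the driver.

7. Confirm that a different driver with active TNT leaves attraction intact, to show that the loss depends on the cells targeted. Where possible, verify it with a second tool.

8. State the dose in your conclusion, because pathways may differ between doses. Larvae lacking the odorant receptor coreceptor ignore 5% propionic acid yet retain some attraction at 1%.

Advance a driver only if its silenced larvae are significantly less attracted than both controls in step 6.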